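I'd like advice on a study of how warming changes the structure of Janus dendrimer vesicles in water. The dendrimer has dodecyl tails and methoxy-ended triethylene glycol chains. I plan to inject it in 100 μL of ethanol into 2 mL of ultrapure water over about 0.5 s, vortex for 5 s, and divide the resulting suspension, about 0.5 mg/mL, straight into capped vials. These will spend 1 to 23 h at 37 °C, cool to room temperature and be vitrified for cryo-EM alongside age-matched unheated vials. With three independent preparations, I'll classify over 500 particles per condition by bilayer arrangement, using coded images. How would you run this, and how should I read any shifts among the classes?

Your images will record bilayer arrangement at freezing, whatever produced it, and these samples contain more than dendrimer and water. The injection leaves about 4.8% ethanol by volume, roughly 0.8 M, which capped vials retain. That is around a thousand or more ethanol molecules per dendrimer, so even weak partitioning could loosen packing and change glycol hydration. Fusion and fission rates are sensitive to small changes in their barriers, making this enough to plausibly change which class accumulates.

Your unheated vials contain the same ethanol, but cannot reveal an effect that needs both solvent and heat. If warming did nothing in pure water, you could still see a reproducible, time-dependent shift with unchanged controls.

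Projection is a smaller concern. Overlapping vesicles can look nested, and thin ice excludes large ones, but comparing similar ice thicknesses and tilting a subset should handle that.

I would dialyse each preparation against water at room temperature before dividing it, confirm ethanol removal by NMR or an enzymatic assay, and image before and after dialysis. Then restore 4.8% ethanol to one portion, match dendrimer concentrations, and run both heated and unheated series with a fixed delay between cooling and freezing. Compare class fractions and sizes within each preparation. A similar shift in both series supports an effect of warming in water, while one that appears or changes with added ethanol is solvent-dependent. Only that comparison can tell you which applies. As written, your shifts would describe structures that survive cooling after warming in about 5% ethanol.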